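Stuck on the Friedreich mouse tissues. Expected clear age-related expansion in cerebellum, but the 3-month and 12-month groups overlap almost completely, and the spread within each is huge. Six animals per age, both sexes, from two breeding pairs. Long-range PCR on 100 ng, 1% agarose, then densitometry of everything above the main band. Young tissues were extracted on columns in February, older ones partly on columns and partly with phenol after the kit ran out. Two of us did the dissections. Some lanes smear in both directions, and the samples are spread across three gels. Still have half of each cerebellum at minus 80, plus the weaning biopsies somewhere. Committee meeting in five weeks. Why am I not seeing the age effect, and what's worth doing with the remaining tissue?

Most likely, technical noise is hiding the effect. Bulk PCR favours short alleles and creates its own smear, while mixed extractions and separate gels add variation. Different inherited repeat lengths could also swamp it.

- This week, size the weaning biopsies for each animal's baseline. Run duplicate PCRs of existing DNAs on one gel. Disagreeing duplicates implicate PCR, while grouping by extraction implicates the prep.
- Next, have one person extract all remaining cerebella by one gentle method, with ages interleaved. Powder each frozen and reserve some.
- In weeks two to four, run small-pool PCR with Southern detection, titrating from about 10 to 500 pg. Score expansions blind against each baseline.

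If time runs short, present bulk PCRs at 10 ng, with each cerebellum beside its own biopsy.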